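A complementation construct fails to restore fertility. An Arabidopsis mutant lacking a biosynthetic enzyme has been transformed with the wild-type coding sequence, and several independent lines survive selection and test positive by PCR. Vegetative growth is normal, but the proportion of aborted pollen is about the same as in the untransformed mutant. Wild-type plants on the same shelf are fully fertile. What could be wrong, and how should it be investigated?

The likeliest problem is that the transgene isn't expressed in the cells that need it. Check the promoter first: 35S works poorly in Arabidopsis pollen and the tapetum, so strong leaf expression can accompany a complete failure to rescue. The usual fix is a genomic construct with about 2 kb of upstream sequence, the introns and 0.5 to 1 kb downstream. This also restores regulatory elements that a native promoter driving only the coding sequence might lack.

Next, the construct may not produce functional protein, since PCR shows only that the DNA is present. Sequence the plasmid and check the reading frame, splice form and any targeting peptide. A tag can block activity or organelle import, so include an untagged version. Silencing is possible, though less likely across several independent lines. It can set in as late as flowering, so strong expression in young rosettes doesn't rule it out.

The other serious possibility is that the abortion has a separate cause. T-DNA mutants often carry translocations, which abort pollen in heterozygotes, and any mutant may have a second mutation.

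I would begin with the plasmid sequence and transgene-specific RT-PCR on leaves and developing anthers from the same flowering plants, including a control without reverse transcriptase. Expression in leaves alone points to the promoter, while none in either suggests silencing or a faulty cassette. An anther signal could come entirely from the wall, so it doesn't clear the promoter. Meanwhile, cross the mutant reciprocally with wild type and examine an independent allele. Poor transmission through pollen alone supports a male gametophytic defect, whereas roughly half aborted pollen and ovules with normal allele transmission suggests a translocation.

Check what rescue should look like, too. For a fully penetrant gametophytic defect in a heterozygote, one unlinked hemizygous transgene reduces abortion only from 50% to 25%, so count about 500 grains per genotyped plant. If the genomic construct also fails and a second allele is fertile, backcross and map the defect separately.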